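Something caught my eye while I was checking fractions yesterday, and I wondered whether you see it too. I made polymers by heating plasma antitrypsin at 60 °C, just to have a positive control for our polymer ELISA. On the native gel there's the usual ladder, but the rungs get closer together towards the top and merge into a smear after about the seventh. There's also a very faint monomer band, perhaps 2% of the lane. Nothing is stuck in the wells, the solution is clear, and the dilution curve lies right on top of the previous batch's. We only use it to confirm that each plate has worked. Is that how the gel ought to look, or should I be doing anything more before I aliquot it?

Yes, that's how the gel ought to look, and you can go ahead and aliquot it. Each extra subunit adds proportionally less to the polymer's size, so the rungs crowd together until the gel can't resolve them. A trace of monomer is normal after heating and won't matter for a plate control, and matching the previous dilution curve is the test that counts.

Make single-use aliquots, since repeated freezing and thawing can change the signal, and store them as you did the last batch. Keep the gel image and curve to compare with the next one.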